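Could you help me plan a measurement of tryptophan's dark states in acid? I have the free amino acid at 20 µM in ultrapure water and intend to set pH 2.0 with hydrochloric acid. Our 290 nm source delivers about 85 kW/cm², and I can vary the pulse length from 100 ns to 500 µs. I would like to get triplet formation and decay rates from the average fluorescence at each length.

Ordinarily one would acidify with HCl and fit a falling curve, but your curve will turn upward over roughly 0.5–10 µs, where it could obscure the triplet. Light-induced proton transfer is the leading explanation. HEPES reduces this upturn as its concentration increases, even at such a low pH, and at 40 mM you can neglect it. If you ever need sub-millimolar buffer, fit exchange between the cation and zwitterion explicitly. For this run, dissolve your tryptophan in 40 mM HEPES, bring it to pH 2.0, and then scan.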